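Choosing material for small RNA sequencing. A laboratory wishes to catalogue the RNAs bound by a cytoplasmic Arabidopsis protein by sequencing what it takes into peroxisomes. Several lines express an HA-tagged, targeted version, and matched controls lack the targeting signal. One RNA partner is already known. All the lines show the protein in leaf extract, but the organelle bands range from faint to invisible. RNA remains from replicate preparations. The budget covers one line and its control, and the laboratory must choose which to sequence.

Such samples form as a carrier enters the peroxisome with RNA bound to it. The RNA can remain enclosed even when little carrier persists, so an HA-tagged protein may deliver efficiently yet be almost undetectable with either tag or protein antibodies. Ranking lines by their organelle bands could thus exclude the best source of cargo.

Before ordering libraries, assay the saved samples for the known partner. Choose a line in which it reproducibly accumulates in peroxisomes while being absent from those of the control. Verify that both contain it in total extract and have comparable peroxisomal marker recovery. Document the fusion on a separate, more heavily loaded blot, with the amount set by a loading series and reported. A weak band does not disqualify the line.

After sequencing, take the RNAs that depend on targeting as candidates. Compare them with an immunoprecipitate of the identically tagged control protein, and check by immunoblot or mass spectrometry for other carriers. Read counts do not measure affinity. Because few fusions have been examined this way, validate each new one.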